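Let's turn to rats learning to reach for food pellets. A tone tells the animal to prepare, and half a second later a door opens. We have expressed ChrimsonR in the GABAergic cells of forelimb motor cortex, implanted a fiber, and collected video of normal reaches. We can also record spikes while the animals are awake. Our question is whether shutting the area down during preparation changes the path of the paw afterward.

Most people would copy 40 Hz from a channelrhodopsin-2 protocol, and they might then be suppressing the reach itself. Cortex can recover much more slowly than opsin and GABA-A kinetics suggest, and fast trains can leave it inhibited after the door opens. Fading the light helps with rebound, but don't count on it here.

You want the slowest train that does the job. Try 10 Hz, using 2 ms pulses of 635 nm light at 2 mW out of the cable. That suggestion comes from limited mouse work, so check it with an optrode in awake rats at your cohort's expression time.

Give half-second trains at 5, 10, 20 and 40 Hz, about twenty times each, recording four seconds beforehand and several afterward. For inhibited cells, divide firing during the train by baseline and subtract from one. Keep the lowest rate that scores near one, with silence between pulses and recovery that takes up very little of the reach. If none qualifies, adjust power and pulse width before you interpret any trajectories.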